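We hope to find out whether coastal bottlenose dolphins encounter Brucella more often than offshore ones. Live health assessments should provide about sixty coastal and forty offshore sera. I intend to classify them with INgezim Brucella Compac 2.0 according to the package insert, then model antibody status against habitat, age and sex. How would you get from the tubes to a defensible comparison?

Most people would take a livestock dilution from the insert and feed the calls straight into a regression. Yet among zoo dolphins held to be brucellosis-free, this kit returns roughly one positive in four at 1:5 and one in fifteen at 1:10. In your wild populations, such reactions could inflate both prevalences and distort the habitat effect.

Run every serum at a final 1:20 instead, adding 5 µL to 95 µL diluent. The false positives in zoo animals drop out at that dilution, and striped dolphins with positive cultures continue to test positive. Avoid 1:40, which can leave an infected animal undetected.

Measure optical density (OD) at 450 nm, convert it to percent inhibition with 100 × [1 − (sample OD / negative control OD)], and classify at 40%. Log the quality of each serum and reserve some for a repeat test. A single negative does not exclude early infection.

Provisionally adopt 1:20 for both populations, say so in your methods, and fit your logistic model of habitat, age and sex to those calls.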